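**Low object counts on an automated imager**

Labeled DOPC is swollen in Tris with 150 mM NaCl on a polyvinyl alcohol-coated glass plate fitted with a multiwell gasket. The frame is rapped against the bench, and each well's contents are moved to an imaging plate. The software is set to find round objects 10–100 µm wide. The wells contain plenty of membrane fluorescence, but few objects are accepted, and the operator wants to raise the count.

**Likely cause:** At this salinity, vesicles grow as crowded domes fixed to the coating, whatever the chamber format. Rapping the frame taps every well at once and releases clumps, which the software may reject. Look for bunches of touching rings in the raw images. Loosening the detection settings will not separate them.

**Remedy:** Use less lipid and harvest by gentle flow. For each well, multiply the area in cm² by 1.3 and divide by the stock concentration in mg/ml to get the microliters to spread. Vacuum dry for at least two hours and swell for about one. In a well holding 1 ml, slowly cycle 200 µl through a pipette held just over the bottom. Avoid bumping the frame. Use cut tips to transfer into wells given five minutes with 3 mg/ml beta-casein. Do not sonicate, as this leaves smaller vesicles with tubules and debris.

**If it persists:** Lower the load further, since it is based on qualitative imaging alone. Compare wells by counting single, clumped and damaged vesicles after transfer.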